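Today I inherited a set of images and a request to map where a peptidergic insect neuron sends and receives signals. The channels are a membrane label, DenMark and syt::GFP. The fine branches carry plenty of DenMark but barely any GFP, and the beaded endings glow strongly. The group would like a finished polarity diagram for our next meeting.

What is actually glowing in those endings? It could be mostly peptide-filled dense-core vesicles, in which case I have no positive control for clear-vesicle synapses. The fine branches might still transmit. I need nsyb::GFP and a peptide stain, compared branch by branch. If the DenMark region has nsyb::GFP puncta but no peptide, I will provisionally call it mixed. Staining only suggests vesicle identity, so I will request serial immunogold electron microscopy to look for clear-vesicle clusters opposite postsynaptic thickenings. Meanwhile, my diagram will mark output from those branches as unresolved.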